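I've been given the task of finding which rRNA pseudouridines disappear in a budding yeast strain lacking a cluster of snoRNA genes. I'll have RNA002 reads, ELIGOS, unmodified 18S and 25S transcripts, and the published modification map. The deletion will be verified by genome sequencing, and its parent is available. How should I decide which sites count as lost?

A leftover gene copy needn't worry me, as the genome sequence will show that the cluster is gone. However, I'll be treating silence as evidence across many targets that share a name. An indirect assay may respond to some of them and never to others, so its good general reputation proves little about any one.

If some yeast pseudouridines are invisible, I'd wrongly assign them to these snoRNAs. That is only a suspicion, drawn from E. coli, where this workflow normally calls m6A2030 but misses m6A1618. The contrast is unexplained, and labs report mixed results.

So I'll check each position in the identically processed parent, looking about five nucleotides either side. Only a site called there, and well covered but uncalled in the mutant, becomes a candidate loss. I'll see whether its error rate approaches the unmodified transcript's, then confirm it by CMC primer extension. Sites silent in the parent stay undetermined until tested another way.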